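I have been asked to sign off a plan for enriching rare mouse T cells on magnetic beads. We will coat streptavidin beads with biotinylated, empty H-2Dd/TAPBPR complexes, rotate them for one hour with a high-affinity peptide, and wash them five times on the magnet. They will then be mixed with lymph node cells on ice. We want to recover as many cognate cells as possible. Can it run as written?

The plan treats a washed product as a finished product, although the preceding step is a displacement that nobody will have measured. Washing separates what is free from what is attached. If an outgoing protein hinders its replacement and departs slowly, much of it can still be attached when the washing starts, and it simply travels with the solid.

Here the magnet will collect TAPBPR along with any H-2Dd that still holds it. The chaperone widens the groove and weakens peptide binding about a hundredfold, so our peptide's affinity doesn't reassure me. The beads would display fewer usable complexes than we think. We could lose weakly binding cells and conclude that they were never in the node. A densely coated bead might compensate, so I can only suspect a loss of yield.

For soluble H-2Dd tetramers the matter is settled: one hour is too short, TAPBPR remains after exhaustive washing, and about 2.5 times as much reagent is needed for half-maximal staining. I have no reason to expect beads to load faster.

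I'll amend the plan to an overnight rotation at 4 °C, with peptide in tenfold molar excess over the H-2Dd. After washing, I'll boil a portion in sample buffer and run it on SDS-PAGE next to beads given no peptide. The control should show TAPBPR at 45–50 kDa, and the loaded beads should not. If they do, loading continues before any cells are added.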